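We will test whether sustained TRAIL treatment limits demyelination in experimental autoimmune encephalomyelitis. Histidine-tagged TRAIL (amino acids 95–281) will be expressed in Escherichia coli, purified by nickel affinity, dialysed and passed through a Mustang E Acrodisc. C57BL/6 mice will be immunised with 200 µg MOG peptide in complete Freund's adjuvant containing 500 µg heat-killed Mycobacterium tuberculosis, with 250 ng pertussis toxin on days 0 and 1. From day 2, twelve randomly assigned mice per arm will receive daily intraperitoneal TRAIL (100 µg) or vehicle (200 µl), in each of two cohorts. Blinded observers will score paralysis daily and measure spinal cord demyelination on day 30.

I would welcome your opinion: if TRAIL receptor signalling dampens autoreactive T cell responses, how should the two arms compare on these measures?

Paralysis and demyelination in this model depend on MOG-reactive T cells expanding and entering the spinal cord. Daily treatment from day 2 covers most of priming and the whole effector phase, and residues 95–281 contain the receptor-binding domain of TRAIL. Soluble TRAIL clears quickly, but 100 µg daily is a substantial dose, roughly 5 mg/kg, so intermittent exposure is more likely to limit protection than abolish it.

Endotoxin from E. coli deserves consideration, because repeated exposure can alter disease and the vehicle would not contain it. Nickel purification and dialysis alone would not reliably remove it, but Mustang E is a charged membrane designed for that purpose. The remaining traces would have to shift disease in animals already given 500 µg of mycobacteria and pertussis toxin. That is unlikely without a substantial filtration failure, which a routine endotoxin assay would reveal.

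If TRAIL signalling dampens the autoreactive response, treated mice should have lower peak and cumulative paralysis scores and less spinal cord demyelination on day 30 than vehicle controls, in both cohorts. Onset may also be delayed, but milder disease is more likely than complete prevention.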